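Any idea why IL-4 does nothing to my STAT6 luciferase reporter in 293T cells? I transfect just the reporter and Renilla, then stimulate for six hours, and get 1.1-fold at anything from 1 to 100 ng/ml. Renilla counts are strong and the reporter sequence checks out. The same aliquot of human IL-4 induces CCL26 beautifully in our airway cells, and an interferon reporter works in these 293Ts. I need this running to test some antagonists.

Your 293T cells most likely lack functional STAT6. They have the IL-4 receptor and JAKs, but the line is known to need added STAT6, which the interferon reporter doesn't require.

Co-transfect a human STAT6 expression plasmid, starting around 10 ng with 50 ng reporter and 5 ng Renilla per well of a 96-well plate. Titrate it, since excess can raise background. After 24 hours, give 10 ng/ml IL-4 for 6 to 16 hours, with empty vector alongside.

If it stays flat, blot for total and phospho-STAT6 after 20 minutes of IL-4, using your airway cells as the positive control. Good phosphorylation would point to the reporter design. HEK-Blue IL-4/IL-13 cells or your CCL26 readout are good fallbacks.

For the antagonists, stimulate near the IL-4 EC80, because saturating doses can hide inhibition.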